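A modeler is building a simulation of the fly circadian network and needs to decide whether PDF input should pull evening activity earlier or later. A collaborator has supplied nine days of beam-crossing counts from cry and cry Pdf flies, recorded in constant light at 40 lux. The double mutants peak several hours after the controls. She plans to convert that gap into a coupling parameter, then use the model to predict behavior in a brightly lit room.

Once flies lack both CRY and PDF, their activity phase in constant light depends on brightness, while that of cry controls hardly moves.

Write the control phase as a constant C and the mutant phase as M(I), where I is intensity. The gap is then D(I) = ((M(I) − C + 12) mod 24) − 12. A parameter fitted to these files encodes only D(40). Because D can be positive in dim light and negative in bright light, the prediction for the bright room could point the wrong way.

The model therefore needs the curve. Record about 30 flies per genotype at each of 30, 300 and 1,000 lux, with matched entrainment and temperature. Estimate M and C at every level as circular means of day-two cosine peaks, before mutant rhythms fade. Bootstrap flies to test whether D changes, and repeat the series. Allow for drift from the mutants' shorter period.

Build in a fixed direction only if the sign holds throughout. Otherwise, make intensity an input. Either way, the term describes behavior, since activity alone cannot show that the molecular clock moved.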